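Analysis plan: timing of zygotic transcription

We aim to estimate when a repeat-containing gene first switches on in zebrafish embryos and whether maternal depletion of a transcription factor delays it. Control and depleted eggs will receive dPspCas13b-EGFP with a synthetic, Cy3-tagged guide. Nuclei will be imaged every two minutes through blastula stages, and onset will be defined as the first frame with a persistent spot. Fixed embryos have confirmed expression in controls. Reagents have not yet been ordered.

All onset measurements will use a guide modified only at its 5′ spacer end, with a native direct repeat. PspCas13b must recognize that repeat, which lies at the 3′ end, and Cy3 placed there can abolish labeling. Choosing the dye position for convenience could thus make active nuclei appear silent. Even an unmodified guide gives poorer contrast than a 5′-Cy3 guide, and weak contrast makes onset appear late.

1. The order will read 5′-Cy3-spacer-repeat-3′-OH, with the repeat explicitly unmodified. Adding 2′-O-methyl phosphorothioate to the first three spacer nucleotides is optional. Both groups will receive the same batch.

2. Synthesis will use an ordinary support, with Cy3 added as the final phosphoramidite, followed by mild deprotection and HPLC purification.

3. We will preassemble about 5.6 µM protein with 8.4 µM guide and inject about 1 nL at the one-cell stage.

4. We will titrate against signal-to-noise, including threefold less guide, and then fix the dose. We will not add protein to rescue faint spots, since extra dPspCas13b raises background.

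5. A pilot will include unmodified and non-targeting guides, with single-molecule FISH to confirm spots. Evidence for the repeat-end failure is narrow and its mechanism is unproven, so this pilot must establish that our design works on our target.

6. Nuclear puncta will be scored in the EGFP channel, excluding the larger nucleolar aggregates. Cy3 will serve only as evidence of delivery, and cytoplasmic Cy3 puncta will not be counted.

7. We will calculate median onset for each embryo, treating nuclei that never show a spot as censored, and compare groups with embryos as the replicates.

If FISH reveals transcription sites at stages when live imaging shows none, we will report a detection limit and revisit labeling before claiming a biological delay.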